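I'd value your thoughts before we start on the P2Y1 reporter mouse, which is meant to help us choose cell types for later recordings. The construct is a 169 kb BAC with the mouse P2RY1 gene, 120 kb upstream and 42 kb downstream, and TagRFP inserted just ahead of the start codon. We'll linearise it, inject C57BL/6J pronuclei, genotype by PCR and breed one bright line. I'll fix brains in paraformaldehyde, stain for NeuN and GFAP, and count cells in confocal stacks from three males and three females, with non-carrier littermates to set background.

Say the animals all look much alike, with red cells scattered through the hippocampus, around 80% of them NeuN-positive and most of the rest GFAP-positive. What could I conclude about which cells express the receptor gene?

With TagRFP ahead of the start codon, red marks cells transcribing the transgene, so it tells you about gene activity and not where the receptor sits. Could the insertion site be choosing those cells? All six mice share that site, so their agreement doesn't settle it. But neighbouring DNA would have to override a promoter carried with 120 kb of its own upstream sequence and 42 kb downstream. That much flanking DNA usually buffers position effects well, provided the BAC goes in intact, which PCR for both ends will help check. The remaining differences between lines tend to affect brightness and how completely a population is labelled more than its identity. Scattered neurons plus astrocytes also fits the known P2Y1 responses of hippocampal interneurons and astrocytes. For choosing recording targets, I wouldn't let that worry hold you up.

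The 80% describes the make-up of the red population. It doesn't mean that 80% of neurons express the gene, and an unlabelled cell could still express it weakly.

So I'd conclude that P2ry1 is very likely active in a subset of hippocampal neurons and in some astrocytes, with neurons making up about four fifths of the detectably labelled cells. Start with the red neurons, using their layer and firing pattern to identify them, and take astrocytes as the second target. Responses to MRS2365 that are blocked by MRS2500 would then establish functional P2Y1 signalling.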